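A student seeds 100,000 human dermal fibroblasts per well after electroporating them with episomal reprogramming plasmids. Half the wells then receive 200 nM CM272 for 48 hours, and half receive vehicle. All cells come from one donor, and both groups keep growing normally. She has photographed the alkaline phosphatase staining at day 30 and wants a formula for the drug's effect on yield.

A colony arises when a cell both receives the factors, with probability d, and completes reprogramming, with conditional probability p. From N cells, expect C = N × d × p colonies.

CM272 raises p. With Sendai, its induction of interferon genes probably stops vector RNA replication, pushing d toward zero, which no practical N can offset. These factors come from episomal DNA, so that conflict is absent.

Calculate efficiency as usual, E = C/100,000, and report mean treated E divided by mean vehicle E, with the variation between wells.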